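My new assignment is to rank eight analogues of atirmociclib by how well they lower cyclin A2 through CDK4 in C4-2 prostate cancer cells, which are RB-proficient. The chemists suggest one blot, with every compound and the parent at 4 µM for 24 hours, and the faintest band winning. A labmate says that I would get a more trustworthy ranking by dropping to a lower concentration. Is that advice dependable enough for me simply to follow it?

Staying at 4 µM could scramble the order. With the parent drug in cells like these, several E2F-regulated proteins partly recover at that dose after falling at lower ones. Should cyclin A2 do so with an analogue, I might reject a good compound. Enzyme inhibition constants won't reliably tell me which ones to worry about.

A lower dose is a usable fix, but I can't take it as proof that only CDK4 is inhibited, and I still have to find that dose.

I'll give each compound for 24 hours at 0.06, 0.25, 1 and 4 µM, in triplicate with vehicle. Half of each sample goes to DNA staining, and half to blots for cyclin A2, phospho-RB, cyclin B1, FOXM1 and TK1. RB-deficient DU145 cells and the more selective AU2-94 will be controls, with growth measured at matching doses. I'll plot without forcing a plateau.

Wherever markers rebound, G2/M increases or DU145 growth drops, I'll report that separately. I will rank the analogues at a shared lower dose, crediting cyclin A2 loss that comes with G1 arrest.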